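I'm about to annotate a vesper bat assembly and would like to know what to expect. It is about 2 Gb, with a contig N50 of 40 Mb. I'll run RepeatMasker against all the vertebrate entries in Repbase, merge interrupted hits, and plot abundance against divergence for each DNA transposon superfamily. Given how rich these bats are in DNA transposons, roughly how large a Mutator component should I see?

Your plot will combine something measured, the divergence of each hit, with something merely looked up, its superfamily. Looked-up categories fail in bulk. If one reference item is in the wrong category, everything assigned through it moves there too, and the size of the resulting group looks like strong evidence when it reflects a single decision.

In your run, any bat repeat matching a consensus tagged Mutator will join the Mutator curve. An abundant family could produce a handsome peak, which you would naturally read as an ancient invasion. There is good reason for doubt, because both Repbase's zebrafish Mutator entries and earlier mammalian reports lack transposase support. That doesn't settle matters for your bat. These animals have acquired other transposons horizontally, so a true Mutator family is possible. I therefore can't predict the raw number, but be prepared for the confirmed number to be far smaller, or nothing.

A family belongs on that curve only once its label has been checked against the Mutator transposase's catalytic domain. List the consensuses that contribute hits and search their six-frame translations against a trusted panel of Mutator, hAT and P transposases, keeping the questioned entries off the panel. Align promising ones to a curated DDE profile, and inspect the three catalytic positions and the conserved stretches around them. To catch families that the library lacks, query the assembly by tBLASTn with one transposase per Mutator clade and apply the same test.

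Plot what passes, and show the remainder as unconfirmed. If nothing passes, put "none confirmed" in the legend and footnote the raw count.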